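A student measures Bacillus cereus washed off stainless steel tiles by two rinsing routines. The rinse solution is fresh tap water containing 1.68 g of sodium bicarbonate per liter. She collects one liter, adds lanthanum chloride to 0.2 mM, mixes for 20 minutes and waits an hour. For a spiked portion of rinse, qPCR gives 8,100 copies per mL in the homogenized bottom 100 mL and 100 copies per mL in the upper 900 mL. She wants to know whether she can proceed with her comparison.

**1. What would a quick verdict get wrong?**

It would see fresh tap water and conclude that her procedure needs fixing. Lanthanum alone can indeed fail to concentrate bacteria in non-autoclaved tap water, probably because alkalinity is too low, and adjusting pH between 7 and 9 does not rescue it. However, her rinse already contains 20 mM sodium bicarbonate when the lanthanum goes in. That is the recommended amount, so she needs no further addition.

**2. How well were the cells captured?**

The bottom holds 8,100 × 100 = 810,000 copies, and the top holds 100 × 900 = 90,000. Efficiency is therefore 100 × 810,000 / 900,000 = 90%. This comfortably exceeds both the 10% expected from retained volume alone and the reasonable goal of 60%.

**3. How should she continue?**

She should process replicate rinses from both routines unchanged and compare their copy numbers. As usual, estimating original cell numbers also requires overall recovery against a directly extracted spike. Her capture figure applies to this species and should not be borrowed for another.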